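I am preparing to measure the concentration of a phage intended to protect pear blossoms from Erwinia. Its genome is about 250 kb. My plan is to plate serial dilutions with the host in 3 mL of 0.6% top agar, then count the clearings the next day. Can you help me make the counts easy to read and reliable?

Compare overlays before committing to 0.6%. Concentrated gels slow phage diffusion and limit plaque growth. For a T5-like phage on E. coli, conventional agar also cuts the titer two- to fourfold relative to 0.3% agar. Your phage, host and thinner layer are different, so treat a similar loss as something to watch for.

Prepare five overlays: your 0.6% agar, 0.3% agar, 0.2% agar, 0.3% agarose and about 0.15% agarose. The last earns its place because your genome exceeds 200 kb, and very dilute agarose might help such jumbo phages. Do not assume agarose is generally superior, though. At 0.2-0.3%, it gives T5-like plaques no more than half their width in agar, with roughly a third fewer to count.

Plate a single dilution series in triplicate in all five, using the same host culture, volume and incubation. Let the softest layers set fully. Compare counts and readability, and note where softening stops adding plaques, without taking that as complete detection. Adopt the readable recipe with the highest count, choosing 0.3% agar in a tie.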